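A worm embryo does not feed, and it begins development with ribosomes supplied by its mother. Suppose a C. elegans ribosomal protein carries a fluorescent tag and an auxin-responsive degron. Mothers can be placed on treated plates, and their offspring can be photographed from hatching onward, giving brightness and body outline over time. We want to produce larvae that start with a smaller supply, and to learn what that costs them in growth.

Most people would first raise the auxin dose in whichever germline TIR1 strain they own. To see why that can fail, write a balance:

Protein at hatching = protein supplied or synthesized − protein degraded.

Auxin increases the last term only where and when TIR1 is present. Synthesis outside that window can refill the pool, whatever the dose. The driver must therefore be chosen first.

The *gld-1p* driver acts mainly in the distal germline and can leave hatchling RPS-26 unchanged at 1 mM. Later refilling is a plausible but unproven explanation, and evidence covers only this protein. Choose *sun-1p*, which extends into early embryos, and treat mothers with 250 µM IAA for 24 hours from L4 at 25°C.

To verify depletion, calculate C = (fluorescence − background)/area at hatching. Aim for C(treated)/C(untreated) of 0.85-0.90 within one strain.

Off auxin, larvae rebuild the pool during L1, so slower growth is temporary. Fit d(ln V)/dt, where V is volume, over hours 2.5-6. This measures the cost of hatching with less, whether the loss occurred in mother or embryo.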